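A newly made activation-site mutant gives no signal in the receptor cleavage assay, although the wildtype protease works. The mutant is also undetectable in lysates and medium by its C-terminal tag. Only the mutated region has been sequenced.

My best bet is a faulty construct, such as a frameshift, stop codon or deletion acquired outside the region you sequenced. An activation-site substitution should still give a tagged zymogen, so the negative cleavage assay tells you nothing yet. Send the actual prep you transfected for whole-plasmid sequencing, along with its parent, and check the promoter, start codon and reading frame through the tag. If it's wrong, pick another clone or move a verified mutant fragment into fresh wildtype backbone.

Next most likely is poor DNA or a failed transfection. Run a diagnostic digest beside wildtype today, which will reveal large rearrangements, degradation or an overestimated concentration. Then transfect two or three independent mutant clones alongside wildtype, with about 10 percent GFP plasmid, and blot at 48 hours. If sister clones express, sequence one and move on.

The third possibility is detection. Wildtype must be visible by the same tag on the same blot, or the mutant's absence means little. An antibody against the protease itself will distinguish a lost tag from missing protein. Look at the whole membrane, because under reducing conditions activated wildtype may carry its tag on the small catalytic chain, while the mutant runs as the larger precursor.

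If all that checks out, the substitution may be causing misfolding and degradation. Lyse cells directly in SDS sample buffer to capture insoluble protein, and try 10 micromolar MG132 for six hours. A band that appears with treatment points to degradation, in which case try another residue, such as glutamine for the activation-site arginine. If this is matriptase, coexpress HAI-1 with both constructs, since it supports expression and trafficking.

Once the mutant expresses and reaches the surface or medium comparably to wildtype, repeat the assay with a catalytic serine-to-alanine control. It may well remain negative, but some zymogens retain activity, and that comparison will show it.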